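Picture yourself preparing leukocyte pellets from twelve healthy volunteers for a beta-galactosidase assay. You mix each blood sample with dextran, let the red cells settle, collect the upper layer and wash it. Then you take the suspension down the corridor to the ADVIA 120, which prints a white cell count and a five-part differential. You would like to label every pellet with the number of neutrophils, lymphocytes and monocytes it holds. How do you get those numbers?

Keep the total from the baso channel, which reads nuclear features, and set that differential aside. This analyser recognises neutrophils by their myeloperoxidase, and even gentle sedimentation makes them release some. Paler neutrophils land in the monocyte gate, so you get too many monocytes and too few neutrophils. Instead, count a stained cytospin or run flow cytometry with lineage markers, then multiply each fraction by the cells in your pellet. The size of the error is poorly established, so look for yourself: compared with whole blood, has the neutrophil cloud moved left on the peroxidase plot?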